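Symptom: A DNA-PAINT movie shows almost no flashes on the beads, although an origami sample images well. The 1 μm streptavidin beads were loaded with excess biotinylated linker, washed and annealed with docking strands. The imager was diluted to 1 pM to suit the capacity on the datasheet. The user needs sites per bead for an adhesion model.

Likely cause: Such preparations can expose only hundreds of sites, a thousandfold below the datasheet figure, making 1 pM far too dilute. Extra linker is unlikely to help.

Remedy: Film entire beads at 500 pM for 30 minutes using HILO illumination and astigmatism. Merge consecutive-frame localizations into binding events. Simulate event totals for different site numbers with your imager's kinetics, and assign each bead the number matching its total. Carry the assumed on-rate into the adhesion model. Evidence for this shortfall covers one product, so rely on your own count.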